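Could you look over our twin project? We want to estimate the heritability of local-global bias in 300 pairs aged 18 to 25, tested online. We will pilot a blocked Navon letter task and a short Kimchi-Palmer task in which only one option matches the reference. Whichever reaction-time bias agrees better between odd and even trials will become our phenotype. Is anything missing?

Add a second pilot session, because fluctuation between days counts as nonshared environment and lowers heritability. In young adults, Navon reaction-time bias looks consistent within a sitting but retests near 0.4 after a week. Single-match bias retests near 0.7 despite weaker odd-even agreement, so your rule could discard the steadier phenotype.

Test 60-75 unrelated people a week apart, correlate each score across sessions, and bootstrap participants 1,000 times for intervals. The tasks measure different things, so name the phenotype accordingly. Give the twins the task whose score retests near 0.7.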